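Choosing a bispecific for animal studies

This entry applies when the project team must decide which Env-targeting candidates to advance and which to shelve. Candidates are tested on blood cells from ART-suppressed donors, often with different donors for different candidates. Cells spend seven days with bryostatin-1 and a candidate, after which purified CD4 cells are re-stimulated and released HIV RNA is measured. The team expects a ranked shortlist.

1. Give every donor replicate vehicle (V), bryostatin-only (A), bryostatin plus irrelevant bispecific (C), and bryostatin plus candidate (T) cultures. PKC agonists alone lower the later readout in some donors, so a good candidate can look inactive even against C.
2. Match bispecific concentrations, maintain antiretrovirals and re-stimulate equal viable CD4 numbers for three days, so that the arms are comparable.
3. Flag donors whose A/V shows a drop beyond replicate variation. Fix the rule before viewing T, so that candidate performance cannot influence it.
4. Confirm that C/A is near one, to check for target-independent effects, and that C leaves room above the quantification limit for further reduction.
5. Score candidates as 100 × (1 − T/C), using medians and a rank test to limit the influence of outlying wells.
6. Compare candidates overall and within each flag group, since rankings may otherwise reflect donor allocation. Keep all donors, because the flag's predictive value is unproven.
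7. Never shelve a candidate on nulls from flagged donors. These are inconclusive, so test additional donors first.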